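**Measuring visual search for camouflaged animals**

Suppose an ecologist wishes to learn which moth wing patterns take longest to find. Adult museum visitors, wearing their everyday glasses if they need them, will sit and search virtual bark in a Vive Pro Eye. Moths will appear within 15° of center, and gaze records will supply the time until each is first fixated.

Most operators would run calibration, thank those who fail and record those who pass. This can turn away trackable visitors while admitting poor data.

Informal experience shows that glasses tend to bend the headset's light-blocking flaps over its illuminators, and the wearer may notice nothing. Calibration generally succeeds with the flaps folded down. The operator should therefore position them at each fitting, having warmed the headset until the lenses stay free of condensation. A failure calls for inspecting both and refitting before any judgment about the visitor's lenses.

Glasses still reduce accuracy and precision after a pass, so a fixated moth may be scored as missed. Each session needs head-fixed validation targets covering the moths' positions and depths. After discarding 0.5 s per target, calculate the mean and standard deviation of angular error for the next 1 s. Scoring regions should be piloted on a group that includes glasses wearers.

Begin the search when errors are small enough to distinguish moth locations. Otherwise, check flaps and condensation, refit and validate again.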